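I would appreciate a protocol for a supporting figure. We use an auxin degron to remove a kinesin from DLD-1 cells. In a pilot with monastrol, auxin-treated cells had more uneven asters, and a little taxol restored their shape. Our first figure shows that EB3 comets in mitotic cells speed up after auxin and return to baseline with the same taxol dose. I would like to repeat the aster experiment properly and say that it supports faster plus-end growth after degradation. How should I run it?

Your interpretation is sound, and the standard experiment will do. Trouble arises when people infer direction from aster shape and taxol rescue alone, because removing a protein that promotes assembly can produce both. Your first figure already measures plus-end speed in mitosis, so you do not need cold regrowth or purified protein for this claim.

1. Seed coverslips for four conditions: vehicle, auxin, taxol, and auxin plus taxol. Match the solvent across them, and keep the auxin timing that you used for live imaging.

2. Confirm loss of the kinesin in a parallel well, so that you know the two figures describe the same perturbation.

3. Give every condition 70 µM monastrol for three hours, including 2 nM taxol in the two taxol groups.

4. Fix the cells and stain tubulin, a centrosome marker and DNA. Collect z-stacks with identical settings, choosing fields without regard to aster shape.

5. Write down your definition of asymmetry before scoring, and hide the sample labels. For each condition, divide the number of asymmetric monoasters by the total number scored.

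6. Repeat on separate days, treating each day as a replicate. Ask whether auxin raises the asymmetric fraction and whether taxol reduces that rise. The taxol-only group shows what the drug does by itself.

7. Plot the fractions next to your comet speeds. Laboratories have had mixed results relating these measurements, and the relationship may not hold in every line, so use this plot to check that yours move together.

If the pilot holds up, write that degradation accelerates mitotic plus-end growth, as measured by EB3 tracking, and that taxol-reversible aster asymmetry supports this finding.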